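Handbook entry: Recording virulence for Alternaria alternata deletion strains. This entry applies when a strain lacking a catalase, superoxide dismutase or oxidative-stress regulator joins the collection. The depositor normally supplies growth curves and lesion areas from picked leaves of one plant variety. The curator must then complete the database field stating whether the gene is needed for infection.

1. Test mutant and parent simultaneously on several susceptible hosts, including attached leaves, because one detached-leaf assay can conceal detoxification defects.
2. Scale lesions to the parent within each host and run, then fit strain × host, because dependence may vary by host.
3. Where burst-impaired plants exist, divide their mutant/parent ratio by that on normal plants, since the parent may benefit too. A confidence interval above one implicates host ROS.
4. Record "dispensable" only for named assays. This caution rests on limited Botrytis evidence, so pilot the hosts for Alternaria.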